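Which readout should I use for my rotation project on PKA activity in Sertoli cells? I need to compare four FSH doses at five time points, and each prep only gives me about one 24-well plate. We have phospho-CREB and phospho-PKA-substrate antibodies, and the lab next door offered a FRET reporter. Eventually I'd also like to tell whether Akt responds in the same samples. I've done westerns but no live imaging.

Use westerns, since you know the method and one lysate can report on both PKA and Akt. Four doses at five times takes 20 wells, leaving four for vehicle and a forskolin control.

- Try 1, 10, 30 and 100 ng/ml FSH for 5, 15, 30, 60 and 120 minutes in serum-free medium, staggering additions to finish together.
- Lyse each well in about 50 µl of hot sample buffer, enough for two or three gels.
- Make phospho-PKA-substrate your main readout, normalised to total protein, with phospho-CREB as support because other kinases also target it.
- Freeze the remainder for phospho-Akt Ser473 and total Akt.

Repeat with three preps, running a shared reference lysate on every gel. FRET is only worth learning if you later need fast or single-cell kinetics.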